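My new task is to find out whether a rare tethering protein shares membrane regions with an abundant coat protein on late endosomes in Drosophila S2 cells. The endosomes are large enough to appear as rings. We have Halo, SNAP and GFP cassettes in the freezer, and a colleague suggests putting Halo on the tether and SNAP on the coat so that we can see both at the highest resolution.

What does a correlation need? It needs two trustworthy profiles, and even with Halo the tether could be mere speckles in STED. I might see where it lives while random detection flattens my coefficient. Halo's denser labelling is better spent on the coat, whose STED ring defines my path. I will collect tether-GFP in confocal mode, gathering more molecules per spot, and calculate Pearson's r around each ring. That limits my claim to about 250 nm. The GFP benefit is not well quantified, so I will first compare repeat frames from faint cells.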